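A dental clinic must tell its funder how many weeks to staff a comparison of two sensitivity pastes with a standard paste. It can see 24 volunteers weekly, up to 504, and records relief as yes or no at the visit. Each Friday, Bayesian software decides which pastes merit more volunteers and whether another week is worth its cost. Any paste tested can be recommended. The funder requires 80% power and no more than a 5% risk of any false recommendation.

**Why not quote the software's average duration straight away?**

That duration may belong to a design that breaks the funder's error limit. Dropping arms by expected loss can raise familywise error even with all 504 volunteers and an identical final decision rule. The suspected reason, not yet demonstrated, is that a paste set aside keeps its misleading early score.

**What sets the minimum staffing period?**

The first stage sets it. Start by checking that a single analysis of 504 volunteers gives enough power with type I error to spare. Next, simulate equally effective pastes with dropping but no early finish. Postpone the first Friday review one week at a time until false recommendations occur in at most 5% of runs, and confirm power under a worthwhile benefit.

**How does the clinic obtain its forecast?**

With that review fixed, replay both scenarios over a grid of stopping thresholds, each representing weekly cost divided by the loss from a wrong decision. Keep the largest meeting both requirements. Validate it on fresh runs, and divide each scenario's mean enrollment by 24. Report both durations alongside the 21-week maximum.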